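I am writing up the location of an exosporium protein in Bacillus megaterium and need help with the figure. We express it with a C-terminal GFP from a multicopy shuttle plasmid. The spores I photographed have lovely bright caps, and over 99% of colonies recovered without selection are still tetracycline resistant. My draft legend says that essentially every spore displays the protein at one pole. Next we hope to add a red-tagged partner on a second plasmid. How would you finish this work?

Hold that legend until you have counted spores from a single-copy chromosomal fusion. Plasmid strains can produce many dark spores even at your level of retention. Resistance shows that a viable spore carried the marker, whereas fluorescence requires mother-cell expression, maturation, assembly and continued attachment. Uneven copy number might contribute, but the cause is unknown, and segregation arithmetic cannot predict labeling.

1. Integrate the fusion at a neutral locus, such as the amylase gene. Expect weaker signal but more consistent labeling, typically above 90%. Put the red partner in tandem, separated by a terminator, since two plasmids give mixtures of double, single and absent labeling.

2. Retain each gene's own promoter and ribosome binding site, because swapping them can change localization.

3. Choose a few hundred spores in brightfield, then score fluorescence against untagged spores. Report p = fluorescent spores / n, where n is the number scored, and the standard error sqrt(p(1 − p)/n). Repeat with independent preparations, and give the frequency of caps among labeled spores separately.

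4. Score the plasmid strain too, measuring retention in the same batch. Darkness beyond the drug-sensitive fraction is not explained by marker loss. Compare with the integrant before calling it natural heterogeneity, and check whether extra copies have broadened the caps.

5. Image sporulating cells to separate absent expression from failed assembly or later loss. If signal stays cytoplasmic, try an N-terminal tag. Use unfused GFP to check for nonspecific sticking.

6. Test whether the fusion rescues a deletion mutant, with the untagged gene as a control. Correct localization alone does not prove function.

These expectations rest on exosporium proteins in one species, and the size of the plasmid's dark fraction has not been established, so rely on your own counts. Your current pictures remain useful as qualitative evidence of location.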